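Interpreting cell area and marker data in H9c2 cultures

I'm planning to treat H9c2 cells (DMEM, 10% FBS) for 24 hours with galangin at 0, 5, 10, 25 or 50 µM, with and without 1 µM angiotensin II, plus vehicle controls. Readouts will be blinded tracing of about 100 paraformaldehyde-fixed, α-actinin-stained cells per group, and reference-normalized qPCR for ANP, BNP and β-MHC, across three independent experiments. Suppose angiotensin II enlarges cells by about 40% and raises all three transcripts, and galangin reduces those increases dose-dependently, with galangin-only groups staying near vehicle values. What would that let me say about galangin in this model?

A smaller cell with lower marker expression could be either protected or injured, and 50 µM of a flavonoid is enough to make toxicity worth considering. To mimic protection, however, injury would have to remove much of a 40% enlargement and lower three transcripts relative to the reference. General toxicity of that size should also shrink the galangin-only cells or disturb their expression, yet those groups remain near vehicle values. Toxicity confined to the combined treatment is possible but unlikely, particularly if the reduction begins at lower doses. Cell counts from the existing images and stable reference Ct values would offer a simple check.

The other concern is how far the model extends. H9c2 cells are proliferating rat cardiac myoblasts, so spread area can reflect density and attachment as well as growth. Those effects would need to act selectively under angiotensin II and also shift ANP, BNP and β-MHC in parallel. Agreement between morphology and transcripts makes that a less convincing explanation than a weakened hypertrophic response.

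The results would support the statement that galangin dose-dependently attenuates angiotensin II-induced cell enlargement and hypertrophic marker expression in H9c2 cells over 24 hours, with little effect on these measures by itself. That is an antihypertrophic effect in this model. It would not identify the molecular target, demonstrate reversal of established hypertrophy or establish protection in an intact heart.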